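A measurement of size cannot separate things that happen to be equally large. Whatever the investigator expected is then likely to be recorded as the only thing present.

Bacterial plasmids provide an example. On a pulsed-field gel, a large DNA circle stays in the well until a nuclease opens it. It may then land on a linear plasmid of similar length, and two are counted as one. Probes specific to each tell them apart.

Likewise, beer made from infected barley can contain a marker with exactly the mass of the plant compound coumaroylserotonin. The two differ in where an oxygen sits. Adding authentic standard exposes the mistake, because it separates from the marker during chromatography and fragments differently.

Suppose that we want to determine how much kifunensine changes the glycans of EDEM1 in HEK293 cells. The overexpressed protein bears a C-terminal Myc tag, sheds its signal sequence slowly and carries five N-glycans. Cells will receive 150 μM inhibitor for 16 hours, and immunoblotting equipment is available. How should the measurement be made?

Simply measuring the band's rise would again let size stand for identity. Retained mannose, worth 0.8–3.2 kDa, is the expected answer, like the linear plasmid or the known plant compound. An uncleaved signal sequence, worth about 2–4 kDa, is the overlooked candidate. Assigning everything to sugar would inflate the glycan effect.

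In fact, EDEM1 treated this way still lags after its N-glycans are removed. Delayed signal cleavage could account for that, although another modification is possible.

No special probe or standard is needed here, because one candidate can be stripped away. Denature control and treated lysates, digest half of each to completion with PNGase F, and run all four samples together, with the digests in neighbouring lanes. Credit N-glycans only with the part of the gap that digestion removes. Before attributing the remainder to the signal sequence, seek direct evidence by N-terminal mass spectrometry.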